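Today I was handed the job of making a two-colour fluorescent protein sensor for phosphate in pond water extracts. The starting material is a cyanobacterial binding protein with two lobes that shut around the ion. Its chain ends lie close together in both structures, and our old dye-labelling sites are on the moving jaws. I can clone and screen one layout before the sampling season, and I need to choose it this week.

I will use the chain ends. Jaws that accept dyes may not fold or shut with two whole proteins inserted. Ends that barely move can still change FRET, probably by reorienting the fluorophores, and may give more hits. I will cross every native and circularly permuted donor with every such acceptor on the intact binder, then keep clones whose emission peaks move reproducibly in opposite directions when phosphate is added. Support for this choice is thin, so if the screen fails I will try exposed loops away from the pocket.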